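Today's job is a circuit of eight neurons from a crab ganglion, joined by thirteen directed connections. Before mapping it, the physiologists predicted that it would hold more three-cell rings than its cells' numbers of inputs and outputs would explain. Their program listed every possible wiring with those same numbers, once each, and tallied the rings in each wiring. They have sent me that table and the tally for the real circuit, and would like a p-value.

Is there any reason to ask for more runs? There would be if the table came from a random walk in which each wiring was a slight alteration of the last. Such a walk can spend a long time among similar wirings, which tends to make the background too narrow and the real circuit too surprising. I would then want at least four seeds before believing it.

This table, however, contains every permitted wiring exactly once. Nothing was sampled, so nothing was missed or visited too often, and running the program again would return the same distribution.

The ordinary calculation is therefore right. I will divide the number of wirings with at least the observed number of rings by the total number of wirings. The real circuit is already among them, and that fraction is the exact p-value. The prediction concerned how many rings there are, which is what the table holds, and only one pattern was proposed, so no correction is needed. I will send it back with the ratio of observed to average rings.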